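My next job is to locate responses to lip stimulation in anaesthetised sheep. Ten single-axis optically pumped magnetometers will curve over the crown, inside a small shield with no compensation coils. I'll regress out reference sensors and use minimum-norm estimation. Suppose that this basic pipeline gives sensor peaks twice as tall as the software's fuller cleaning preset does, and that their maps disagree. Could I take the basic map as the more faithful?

I would be ranking two methods by how much signal each leaves, without asking how much noise each leaves. A step that keeps half of the response and a fifth of the background has made the measurement better, though its output looks worse.

The tall peaks here would come with any interference that escaped regression. Over a patch as small as a sheep's crown, that interference should be nearly uniform, like part of the brain's field. If the preset removes uniform fields, smaller peaks are to be expected, and by preferring the basic map I might assign the lip to the wrong piece of cortex.

In comparable human recordings, first-order homogeneous field correction can halve amplitudes while giving higher signal-to-noise ratios and more plausible sources. I can only suspect the same for sheep, where the distance from brain to sensors may make the response more uniform too.

So I'll test that step by itself, after removing bad channels and regressing the references. I'll give the lead field the same projection and invert at rank seven, assuming ten good sensors. I'll check the fraction of the target's field retained against that of baseline noise, then compare signal-to-noise ratios on identical trials. If they improve across animals and the maximum falls in plausible somatosensory cortex, I'll use the corrected map.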